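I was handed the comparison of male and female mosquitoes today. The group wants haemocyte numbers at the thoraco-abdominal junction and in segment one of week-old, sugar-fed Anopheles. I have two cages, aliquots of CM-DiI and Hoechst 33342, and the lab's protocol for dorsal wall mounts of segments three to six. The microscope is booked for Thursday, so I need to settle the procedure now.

These counts come from spotting dyed cells against tissue that has stayed dark. That works in segments three to six, but reaching my region would mean tearing flight muscle, and torn fibres take in CM-DiI as well. I would lose haemocytes in their fluorescence, with no assurance that fixative or washes would help. So I will look through the backs of whole animals.

I need about 75 µM CM-DiI plus 0.75 mm Hoechst in PBS, with both made fresh and the Hoechst figure read as millimolar. I will inject through a tiny hole away from the junction. After 20 minutes alive at 27°C, each mosquito gets chilled and secured dorsal side up, wings aside, with nothing pressing on its thorax. I will count immediately between preset landmarks, confirming nuclei where possible.

The sexes might differ in pigmentation, so I must check how well cells show in each. Deep ones may escape me regardless.

I do not know how much dissection would cost us. I will open several already counted animals, look for glowing muscle, and record each one's intact count minus its recount.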